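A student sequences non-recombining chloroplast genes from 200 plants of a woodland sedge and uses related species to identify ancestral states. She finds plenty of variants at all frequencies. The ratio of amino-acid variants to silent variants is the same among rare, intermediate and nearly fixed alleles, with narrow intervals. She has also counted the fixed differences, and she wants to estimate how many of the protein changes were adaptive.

**1. The usual first move is to use only polymorphisms at 15–75%. When does that overstate adaptation?**

It tends to do so when weakly deleterious mutations are common and sweeps in a fully linked sequence carry them to fixation. Intermediate variants then understate the non-adaptive share of protein change, while the evidence sits among the excluded high-frequency variants. The warning sign is an excess of amino-acid changes among rare alleles.

**2. Does the sedge show that warning sign?**

No. Its ratio is the same in every frequency class. A substantial supply of weakly deleterious mutations would raise the ratio among rare alleles, so there is little here for sweeps to drag along. The nearly fixed class has the same ratio too, so leaving it out hides nothing.

**3. What should she calculate?**

She should keep 15–75% and apply the standard McDonald–Kreitman formula, a = kA − kS × PA/(PS + 1). Here k counts fixed differences, P counts polymorphisms in the window, and A and S denote amino-acid and silent changes. She should report those counts alongside her estimate.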